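Can a part outnumber the whole? After vaccination against one of the body's own proteins, a probe meant to find all the matching T cells in a tumour can find fewer than respond in a functional test. These impaired cells probably have receptors too sparse or weak to hold it. Whenever detection relies on a cell's fitness, the unfit can slip out of the census.

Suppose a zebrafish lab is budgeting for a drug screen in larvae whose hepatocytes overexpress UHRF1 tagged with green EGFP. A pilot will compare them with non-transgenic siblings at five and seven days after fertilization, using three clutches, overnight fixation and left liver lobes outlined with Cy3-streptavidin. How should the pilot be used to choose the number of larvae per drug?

Any sample size will rest on a label that the disturbed tissue must supply, and if that supply fails, invisibility gets measured as absence. Streptavidin needs the liver's own biotin much as the immunologist's probe needs receptors. Here the timing is known: UHRF1 livers stain on day five but lose staining by day seven, probably as specialised functions decline, while sibling livers keep it. The pilot would exaggerate the size deficit and could suggest far too few animals.

One stain for everyone therefore doesn't guarantee comparable areas, and the measurement must be settled before the arithmetic. The unstained livers still show EGFP. Trace day-five transgenic lobes independently in both colours, and check that the confidence interval for the area ratio stays close to one, relative to the drug effect sought. If so, trace transgenics by EGFP and siblings by streptavidin at both ages, checking a few older livers anatomically. Then calculate the screen's sample size from the spread of the EGFP areas, and use EGFP for every drug comparison among transgenics.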